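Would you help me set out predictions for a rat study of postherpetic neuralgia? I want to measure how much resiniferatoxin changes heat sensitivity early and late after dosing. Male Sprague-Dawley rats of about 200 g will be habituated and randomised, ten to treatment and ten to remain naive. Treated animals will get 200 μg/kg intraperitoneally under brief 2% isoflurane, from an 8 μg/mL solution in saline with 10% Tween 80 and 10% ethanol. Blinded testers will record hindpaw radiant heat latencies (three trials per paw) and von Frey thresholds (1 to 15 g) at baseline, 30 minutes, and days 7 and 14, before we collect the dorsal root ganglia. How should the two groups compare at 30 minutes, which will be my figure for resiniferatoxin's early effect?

Let's follow the syringe contents. A 200 g rat needs 40 μg, which at 8 μg/mL means 5 mL. That carries 0.5 mL of ethanol, about 0.4 g, so we are also giving 2 g/kg ethanol, plus substantial Tween, in 25 mL/kg.

The ethanol rapidly leaves the peritoneum for blood and brain. At 30 minutes little has been cleared, leaving roughly 200 mg/dL, enough for sedation, motor impairment, antinociception and altered body temperature. Our final number is the time taken to move a paw, so all of these feed into it. Brief isoflurane should mostly have been exhaled by then.

Resiniferatoxin meanwhile reaches TRPV1 afferents and can itself lengthen latency and cause hypothermia. Our naive rats receive neither drug nor solvent, so we cannot separate the contributions.

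We should expect longer heat latencies in treated rats, possibly with higher von Frey thresholds up to the 15 g ceiling, but we cannot call that difference resiniferatoxin's early effect. We need controls given identical vehicle and anaesthesia, preferably with the volume reduced to about 1 mL/kg, bringing ethanol down to 0.08 g/kg. We should also check paw temperature and motor function. Intoxication will be long gone by days 7 and 14.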